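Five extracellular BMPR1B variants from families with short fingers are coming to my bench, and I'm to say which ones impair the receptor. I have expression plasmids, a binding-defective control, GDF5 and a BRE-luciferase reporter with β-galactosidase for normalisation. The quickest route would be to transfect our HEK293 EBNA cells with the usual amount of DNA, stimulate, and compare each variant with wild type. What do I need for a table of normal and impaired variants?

Before I write "normal" beside any variant, I must confirm it in cells relevant to the growing skeleton. With an overexpressed BMP receptor, an assay in production cells can pass a variant that fails in other lines. I don't know that BMPR1B behaves this way, but my binding-defective control wouldn't warn me, since a severe mutant can fail everywhere.

I'll therefore run a chondrogenic line, such as ATDC5, beside EBNA. Simply swapping cells might leave a defect hidden, so each line gets three receptor DNA doses. GDF5 treatment, reporter, harvest time and serum will be the same for both, and every plate will carry wild type, empty vector and the defective control in triplicate.

After dividing luciferase by β-galactosidase, I'll calculate (variant − empty vector)/(wild type − empty vector) separately for each host and dose.

Where EBNA alone passes a variant across the doses, I'll go with the chondrogenic line. Where reduced DNA or matched conditions bring out the defect in EBNA, I'll make those conditions standard. Variants that pass in both, with the control failing, go into the table as "no defect detected under these conditions".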